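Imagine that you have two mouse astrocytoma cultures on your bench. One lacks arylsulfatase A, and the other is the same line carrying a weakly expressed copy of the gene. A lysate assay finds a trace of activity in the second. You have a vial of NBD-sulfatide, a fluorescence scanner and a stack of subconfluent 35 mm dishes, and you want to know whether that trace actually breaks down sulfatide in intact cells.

Deliver the lipid as though you were transfecting DNA, and look for its products in the medium. Why? Sulfatide is negatively charged, so cationic FuGENE HD probably gathers it into complexes that stick to cells. Albumin, your habitual carrier, gets only about a quarter to a third as much in. That estimate has little data behind it, so check uptake per milligram of protein and viability with both.

Here are the amounts for one dish: 5 nmol of dried lipid, dissolved in 1.5 µL of methanol, then mixed with 1.5 µL of FuGENE HD. Give that to the cells in phenol red-free medium for six hours at 37 °C, wash, and chase for eighteen.

Now, keep your hand off the aspirator! Most of your product is in that liquid. Catch it on conditioned C18, wash with 4 mM hydrochloric acid, and elute with equal parts chloroform and methanol. Dry it, redissolve it, and run a thin-layer plate with standards. Galactosylceramide above the deficient control tells you the enzyme is working.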